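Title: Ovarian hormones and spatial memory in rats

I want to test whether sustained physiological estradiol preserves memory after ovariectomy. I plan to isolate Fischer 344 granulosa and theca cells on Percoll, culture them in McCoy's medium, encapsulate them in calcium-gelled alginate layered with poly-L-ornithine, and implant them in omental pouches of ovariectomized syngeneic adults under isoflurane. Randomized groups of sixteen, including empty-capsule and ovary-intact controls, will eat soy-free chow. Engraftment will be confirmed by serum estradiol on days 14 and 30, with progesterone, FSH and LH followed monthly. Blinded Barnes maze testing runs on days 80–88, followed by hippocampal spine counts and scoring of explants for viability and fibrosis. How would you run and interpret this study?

Your design handles several likely problems well. Syngeneic cells make rejection unlikely, empty capsules account for surgery and material effects, and soy-free chow limits dietary estrogens. The grafts can also release progesterone and other ovarian products, which limits attribution to estradiol alone but does not undermine a test of hormone replacement.

My main concern is that estradiol is last measured fifty days before the maze begins. Calcium-gelled alginate gradually exchanges calcium for sodium in the body and can swell and weaken. Poly-L-ornithine adds support, but exposed polycation can encourage fibrosis that starves the cells. Granulosa cells can also lose aromatase activity or luteinize while remaining alive. A graft that works on day 30 could therefore supply little estradiol by day 80. Since hippocampal spine density responds to withdrawal within days, you might conclude that sustained estradiol fails to protect memory when exposure was never sustained.

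The later checks only partly cover this. Progesterone can persist without estradiol, especially from luteinized cells. Rising FSH and LH would be a warning, but they also respond to inhibin or progesterone, and monthly samples could miss the relevant period. Explant viability shows survival without establishing secretion.

I would run the study with one addition: document estrogen exposure through testing. Measure estradiol around days 60 and 78 and immediately after the final maze session, using an assay sensitive at low rat concentrations, and corroborate it with uterine weight at necropsy. I am unsure whether these grafts will fade, but confident that the present schedule could miss it. If levels remain physiological, better memory than in empty-capsule rats would support protection by estradiol-producing grafts, while no benefit would be informative provided intact rats outperform the empty-capsule group. If levels have fallen, a null result would leave your hypothesis untested.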